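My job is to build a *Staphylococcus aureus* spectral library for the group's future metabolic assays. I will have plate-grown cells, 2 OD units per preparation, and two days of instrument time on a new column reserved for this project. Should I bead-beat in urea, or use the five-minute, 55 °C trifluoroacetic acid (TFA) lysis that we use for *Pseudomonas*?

Carryover from other people's samples would be the usual worry with a library, but a new, dedicated column largely disposes of that.

What gives me pause is that one option relies on chemical penetration alone, and earned its reputation on more lightly enclosed material. Things that an agent can't get at tend to be scored as absent or unaffected. I remember that antibiotics can look inactive against bacteria in implanted catheter pieces, probably because tissue plugs the tubes, and that the advice is to slit them open.

My closed tube could be the staphylococcal wall, although that hasn't been shown. What is known is that TFA gives about a third as many peptides as bead-beating in this species, with the size perhaps depending on strain. Every assay built on my library would inherit those gaps.

I couldn't catch the problem by plating or measuring protein, either, because the acid kills everything and gives a fairly normal yield. Only peptide identifications from *S. aureus* can vouch for the lysis.

So I'll use beads. Each pellet goes into 500 µL of buffered 8 M urea, unheated, with 0.1 mm silica for three 45-second bursts at 6.5 m/s and 90-second rests. I'll spin for 5 minutes at 10,000 × g, clean up 20 µg on SP3 beads, digest, and inspect the first run's peptide count before committing the remaining time.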